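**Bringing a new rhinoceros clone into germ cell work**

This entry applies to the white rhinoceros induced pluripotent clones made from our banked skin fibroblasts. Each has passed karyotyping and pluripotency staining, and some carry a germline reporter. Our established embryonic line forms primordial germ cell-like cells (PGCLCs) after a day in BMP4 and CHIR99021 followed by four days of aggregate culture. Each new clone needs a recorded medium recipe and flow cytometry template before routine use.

The usual approach copies 200 ng/ml BMP4 into the aggregates and uses BMP4-free wells as the negative control. However, after preinduction with BMP4 and a WNT agonist, further BMP4 suppresses PGCLC formation in some lines. Those wells may be your best condition.

1. Preinduce on fibronectin for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Keep this BMP4, because specification still depends on BMP. Extra time or activin A can reduce induction.

2. Aggregate 6,000 cells per well in Advanced RPMI 1640 with 10% knockout serum replacement, nonessential amino acids and GlutaMAX. Add 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM IWR1, 10 µM forskolin and 10 µM bpV(HOpic). Conventional GMEM medium can yield far less.

3. **Test aggregate BMP4 at 0, 5, 25, 100 and 200 ng/ml, replicating zero fully.** Induction may fall from the very first addition.

4. **Gate on undifferentiated and reporter-free cells, never on BMP4-free aggregates.** Otherwise you may count PGCLCs as background. Without a reporter, sort CD9/ITGA6 double-positive cells and verify by staining, since half or more may be other cells.

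5. On day 4, choose by percentage and yield (positive fraction × live cells per aggregate). A high percentage from tiny aggregates supplies few cells.

6. Confirm SOX17, TFAP2C, POU5F1 and NANOS3 with reduced SOX2, because fluorescence alone does not establish identity. These markers do not demonstrate the ability to make gametes.

7. If induction is poor, remove components singly before raising doses, since one may be inhibitory. Expect IWR1 and forskolin to matter more than bpV, but recheck at your chosen BMP4 dose.

8. Repeat the titration independently for every clone. Evidence favoring zero is limited, the mechanism is unproven, and the response could reflect clone, subspecies or reprogramming.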